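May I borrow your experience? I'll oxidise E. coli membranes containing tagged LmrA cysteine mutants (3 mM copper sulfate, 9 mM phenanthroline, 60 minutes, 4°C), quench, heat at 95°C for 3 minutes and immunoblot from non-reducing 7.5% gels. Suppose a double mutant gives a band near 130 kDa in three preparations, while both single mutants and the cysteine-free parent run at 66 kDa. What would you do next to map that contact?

Copper phenanthroline joins cysteines whose β-carbons come within roughly 4–7 Å, and the disulfide survives SDS, so linking two LmrA subunits doubles the apparent mass. Boiling can also aggregate membrane proteins, but your parent and single mutants get the same heating and stay at 66 kDa, which makes that a poor explanation. The pattern says that one position meets the other on the partner subunit.

I'd next hold one cysteine fixed and move the other through three or four residues on either side, then do the reverse, running the corresponding singles alongside. Include unoxidised and DTT-treated lanes to confirm the disulfide. Since an hour may drive several pairs to completion, sample at about 1, 5, 15 and 60 minutes and rank them by how quickly the dimer fraction rises. The fastest pairs mark the likely centre of the contact, and peaks every three or four residues would suggest a helical face. Finally, compare the best pairs without nucleotide, with ATP and after vanadate trapping to see whether the contact changes during transport.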